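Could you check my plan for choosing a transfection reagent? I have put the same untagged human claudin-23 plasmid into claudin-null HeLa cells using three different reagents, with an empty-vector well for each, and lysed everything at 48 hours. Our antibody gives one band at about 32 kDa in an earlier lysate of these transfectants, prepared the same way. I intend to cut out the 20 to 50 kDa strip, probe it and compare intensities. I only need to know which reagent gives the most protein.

Go ahead with the strip and quantify the 32 kDa band. Load equal amounts of protein, include the earlier lysate and the empty-vector samples, and record a total-protein stain before cutting. Take an unsaturated exposure, subtract local background, and divide each band by the total protein in its lane. Check that the band is missing from the empty-vector lanes, and repeat with independent transfections before settling on a reagent.

Cutting around the monomer becomes risky when a transfectant is used to predict where a native claudin will run in epithelial cells. Claudins assemble with one another, and endogenous claudin-23 in colonic cells can appear near 130 kDa, probably as an oligomer that survives SDS. That work calls for an uncut membrane and a knockdown to identify the band.

Your samples, however, are all claudin-null HeLa cells expressing this one claudin. They share their host, construct and preparation with the reference lysate, so it does tell you where to look. The empty-vector wells provide the negative control you need.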